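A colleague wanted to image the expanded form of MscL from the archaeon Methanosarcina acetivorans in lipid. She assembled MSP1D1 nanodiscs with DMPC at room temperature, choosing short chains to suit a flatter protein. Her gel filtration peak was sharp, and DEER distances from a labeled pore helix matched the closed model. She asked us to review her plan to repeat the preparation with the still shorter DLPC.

The plan assumes that a lipid's thickness in bulk predicts which conformation it supports in a disc. That can fail. E. coli MscL stays closed in DMPC or DOPC discs, yet favors expansion in long, saturated DSPC. Sparse lipids stretched across the scaffold may create tension, although neither that explanation nor transfer to an archaeal channel is established.

We recommend trying DSPC next. She should dissolve it in 20 mM cholate with 0.05% DDM and combine His-tagged channel, untagged MSP1D1 and lipid near a 1:1:80 molar ratio. The mixture should stand for 40 minutes at room temperature, far below DSPC's melting point of about 55 °C. Detergent removal with adsorbent beads follows overnight at 4 °C, and nickel affinity recovers the loaded discs.

Before making grids, she should repeat DEER with her DMPC sample as the control. After normalizing the measured distribution P and simulated closed distribution Q to sum to one, she can calculate their overlap, Σ√(PQ). Reproducibly lower overlap, with distances moving as expansion predicts, would justify imaging.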